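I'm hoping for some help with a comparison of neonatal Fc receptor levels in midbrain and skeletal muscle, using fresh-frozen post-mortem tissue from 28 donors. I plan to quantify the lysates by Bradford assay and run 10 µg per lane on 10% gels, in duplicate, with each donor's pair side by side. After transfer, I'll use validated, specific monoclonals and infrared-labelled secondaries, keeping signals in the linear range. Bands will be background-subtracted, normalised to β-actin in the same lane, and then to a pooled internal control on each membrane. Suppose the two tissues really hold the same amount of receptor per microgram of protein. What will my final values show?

The difficulty is β-actin, which is not equally abundant in these tissues. Midbrain contains plenty, whereas mature skeletal muscle fibres use mostly α-skeletal actin and contain very little of the β isoform. A specific β-actin antibody will therefore give a much weaker band from 10 µg of muscle protein, with much of that signal coming from vessels and other non-muscle cells.

If the receptor bands are equal, you will be dividing the same numerator by a much smaller denominator in muscle. Your final values will falsely show more receptor in muscle, probably by several-fold or more. For illustration, if muscle has one-fifth as much β-actin, it will appear to have five times as much receptor. Faint actin bands will also make the muscle ratios noisy and sensitive to background subtraction.

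The pooled control cannot repair this, because it scales both tissues on a membrane by the same factor. Pairing and duplicates will not help either. The bias runs the same way in every donor, so with 28 pairs it could easily look highly significant.

Instead, stain each membrane for total protein before blocking and normalise to the whole-lane signal, checking that the heavy myosin and actin bands in muscle are not saturated. Then scale to your pooled control as planned. Avoid switching to GAPDH, which is especially abundant in muscle. With total-protein normalisation, equal receptor per microgram should give a muscle-to-midbrain ratio close to one.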